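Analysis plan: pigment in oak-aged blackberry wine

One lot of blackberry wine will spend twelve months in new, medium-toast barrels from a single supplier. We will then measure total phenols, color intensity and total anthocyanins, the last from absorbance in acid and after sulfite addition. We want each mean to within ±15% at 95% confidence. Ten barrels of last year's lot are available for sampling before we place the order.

Each outcome will receive its own between-barrel coefficient of variation (CV). In year-old red grape wine, anthocyanins obtained by subtracting sulfite-resistant color can have a CV of 30–50%, about ten times that of phenols or color. Sizing on color could therefore leave us dozens of barrels short. These figures have a narrow basis and need checking in blackberry wine.

We will assay last year's barrels individually in triplicate, using both sulfite bleaching and the pH-differential assay. The latter may give a CV below 10%, although the reason is unknown and the advantage needs confirming on shared samples.

For each outcome, we will calculate the CV of the barrel means and subtract assay CV²/3 from its square to isolate the barrel contribution. Using the observed CV, we will find the smallest n satisfying n ≥ (t × CV/15)², with n − 1 degrees of freedom. A CV of 40% requires thirty barrels, whereas 10% requires five.

We will choose the assay first, order for the most variable essential outcome, and report the intervals achieved.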